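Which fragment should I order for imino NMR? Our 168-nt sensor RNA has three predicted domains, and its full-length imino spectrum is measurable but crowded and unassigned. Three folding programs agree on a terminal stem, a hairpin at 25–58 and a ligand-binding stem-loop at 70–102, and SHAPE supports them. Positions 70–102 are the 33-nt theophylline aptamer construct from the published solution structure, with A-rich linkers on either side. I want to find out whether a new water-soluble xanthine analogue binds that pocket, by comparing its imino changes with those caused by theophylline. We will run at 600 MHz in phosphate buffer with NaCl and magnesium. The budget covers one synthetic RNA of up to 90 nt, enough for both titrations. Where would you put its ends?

The budget allows 90 nt, but the question concerns one pocket, and positions 70–102 are already a self-contained aptamer construct. The folding predictions and SHAPE agree that it forms the same stem-loop within the sensor, so I start by asking what moving those ends would buy.

Going shorter would remove a few imino peaks, but it would also eat into the closing stem that supports the binding core. Adding a few linker residues would contribute little, since unpaired adenosines have no imino protons and would mostly perturb the terminal pairs. Extending to 78 nt to include the hairpin at 25–58 would roughly double the peak count and slow tumbling, bringing back much of the crowding. The useful information levels off once the aptamer is complete, while spectral quality keeps falling.

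Could cutting it out mislead me? The A-rich linkers might make tertiary contacts in the sensor, but this pocket needs no outside partner to bind theophylline. Such contacts would matter more for switching than for whether an analogue fits. A hairpin can also dimerise at NMR concentrations, although ordinary dilute annealing before adding magnesium should limit that, and extra length would offer no cure.

Magnesium matters more. With too little, weak binding could look like none, while a large excess invites aggregation and precipitation with phosphate. A few millimolar should be near the useful plateau. Likewise, one equivalent of ligand should nearly saturate with theophylline but might barely populate a weak analogue complex. The analogue's solubility makes going higher easy.

I would order exactly positions 70–102, the 33-mer without linkers, and split it into two matched samples. I would run theophylline first to confirm that clear bound-state iminos appear in your buffer, then take the analogue to about tenfold excess before calling it negative. I am very confident in these ends, and would read matching imino changes as good evidence of a shared pocket.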